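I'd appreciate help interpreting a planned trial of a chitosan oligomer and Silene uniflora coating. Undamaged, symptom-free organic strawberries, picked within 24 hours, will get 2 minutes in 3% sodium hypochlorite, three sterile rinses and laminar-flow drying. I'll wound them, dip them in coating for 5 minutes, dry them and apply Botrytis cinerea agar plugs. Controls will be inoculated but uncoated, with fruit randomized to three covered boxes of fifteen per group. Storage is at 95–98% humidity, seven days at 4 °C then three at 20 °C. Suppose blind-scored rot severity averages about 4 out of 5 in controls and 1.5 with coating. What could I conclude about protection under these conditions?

A fall from about 4 to 1.5 would indicate substantial protection against grey mould, provided the difference is consistent across boxes. Rot can spread between neighbouring berries, so analyse box means, with three replicates per group.

To undo that reading, something other than the treatment would have to favour the coated fruit. Surface disinfection can leave latent Botrytis infections, and strong hypochlorite might affect the skin. However, both groups receive the same wash and rinses, and randomization should spread latent infections between them. Heavy rot in the controls would also show that neither residual bleach nor the cold week prevented disease. These effects are very unlikely to create a 2.5-point difference in blind scores.

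The straightforward conclusion therefore holds. You could report that the coating treatment markedly reduced rot severity in wounded, Botrytis-inoculated strawberries, compared with no coating, after seven days at 4 °C and three at 20 °C at 95–98% humidity. That conclusion applies to the complete formulation, used as a dip before inoculation.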